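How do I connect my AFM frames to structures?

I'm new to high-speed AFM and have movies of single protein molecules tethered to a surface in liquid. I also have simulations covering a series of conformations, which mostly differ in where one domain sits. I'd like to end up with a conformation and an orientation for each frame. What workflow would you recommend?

**Best answer:** The natural first move is to render each structure and keep the best whole-image match. But your protein jiggles between scan lines, so that match rewards accidental edge shapes. You can get wrong states and spurious diversity even with the right tip and tight tilt limits.

Cluster your snapshots into states, then render thousands of them with varied poses, tip radii (1–3 nm) and half-angles (5–30°). The essential step is giving each clean image a partner drawn line by line, with a new Gaussian offset from the original pose every line. Try standard deviations of 0.9 nm laterally, 2.5° tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm white noise. If your frames look rougher, increase the jitter.

Train a vision transformer on at least a million min–max-scaled pairs, using 100 × denoising mean squared error plus state cross-entropy. Zero your backgrounds, center, crop, scale and classify. Afterward, fit that state's central structure to the denoised image for orientation.

Real-data evidence is limited, so test on distorted held-out trajectories and check that attention lands on your domain.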